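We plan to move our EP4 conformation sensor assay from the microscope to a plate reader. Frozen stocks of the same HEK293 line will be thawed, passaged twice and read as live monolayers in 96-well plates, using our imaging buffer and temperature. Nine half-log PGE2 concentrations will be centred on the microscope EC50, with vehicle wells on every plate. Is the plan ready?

Review: Reusing a potency in a new format makes me ask whether the material changes along with the instrument, since affinity can depend on the preparation. The mention of thawing caught my eye, because prostanoid receptors in freeze-thawed fragments can have EC50s 10 to 30 times higher, pushing the plateau out of range. This unexplained effect varies between labs, and is something to check whenever fragments are used.

It requires disrupted cells, however. Yours will have grown through two passages and will be intact when read, just as under the microscope.

Go ahead as written. Keep the nine points from 0.01 to 100 times the existing EC50, subtract the vehicle response, and fit the curves in the normal way.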